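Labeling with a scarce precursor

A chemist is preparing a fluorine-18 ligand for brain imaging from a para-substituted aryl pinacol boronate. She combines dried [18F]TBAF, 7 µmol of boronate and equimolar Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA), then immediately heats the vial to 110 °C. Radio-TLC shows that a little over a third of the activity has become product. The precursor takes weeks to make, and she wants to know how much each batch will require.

Stir the fluoride with the copper complex for five minutes at room temperature before adding any boronate. Use 200 µL of n-butanol for the fluoride and 100 µL of DMA for the copper. Then introduce the boronate in 300 µL of DMA and heat at 110 °C for 10–15 minutes. This can roughly double conversion at low loading, possibly because a copper–fluoride complex forms first. Combining everything immediately can therefore overstate the precursor requirement. The evidence is narrow, so compare repeated runs in both orders before committing more material.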